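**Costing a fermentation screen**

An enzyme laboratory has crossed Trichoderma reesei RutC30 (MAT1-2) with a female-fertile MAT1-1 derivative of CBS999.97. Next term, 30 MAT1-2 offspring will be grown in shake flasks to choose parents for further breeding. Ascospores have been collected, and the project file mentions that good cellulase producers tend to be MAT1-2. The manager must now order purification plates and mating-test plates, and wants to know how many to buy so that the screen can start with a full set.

The order depends mostly on the share of living offspring that are MAT1-2. Meiosis makes the two types equally, but only spores that germinate and survive purification reach the screen. Supplies for 60 isolates would probably fill about half the places.

1. **Review the parents.** RutC30 was repeatedly mutagenized and has rearranged chromosomes. Such parents can produce dead spores, making linked alleles scarce even under random picking.

2. **Choose the fraction, p.** For this pair, expect roughly a quarter MAT1-2. The evidence is limited and the cause unproven, so type 50–100 unselected isolates before placing the main order.

3. **Leave the note about good producers out of the calculation.** It describes enrichment over a low baseline. MAT1-2 can be commoner among strong producers than weak ones while remaining a minority in both groups.

4. **Calculate the typing load.** For k wanted strains, the average requirement is k/p. For about 95% assurance, find the smallest n satisfying np − 1.645√(np(1−p)) ≥ k − 0.5. With k = 30 and p = 0.25, the average is 120 and n is 154. Repeat with the pilot's lower confidence limit. If that were 0.20, n would be 194.

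5. **Convert this into supplies.** Divide by the proportion of germlings that become established cultures. At 80%, the cautious plan needs 243 picks. Order purification plates for all of these, and 388 mating-test plates if each of the 194 isolates meets two testers on separate plates.

6. **Collect without favouring fast growers.** Spread about 30 ascospores per water-agar plate, incubate at 30°C for at least 48 hours, and take every germling from each plate used. Freeze spare spores.

7. **Confirm before booking shakers.** Type against fertile testers of both mating types, compare the observed fraction and its binomial interval with p, and isolate more if necessary.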